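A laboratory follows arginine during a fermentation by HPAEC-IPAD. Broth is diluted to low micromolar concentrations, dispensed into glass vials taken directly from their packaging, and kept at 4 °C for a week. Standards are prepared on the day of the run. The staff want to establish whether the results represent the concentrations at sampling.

Question 1: Which way will storage probably shift the results?

They will rise. Unwashed glass adds a growing peak that co-elutes with weakly retained arginine, and fresh standards cannot cancel its growth.

Question 2: Which control should precede any assumption of adsorption?

Inject fresh and week-old water blanks from identical vials. Roughly 0.6 and 2.5 µmol/L of apparent arginine are plausible, though evidence is limited.

Question 3: When is the error acceptable?

It stays below 5% when the true in-vial concentration exceeds twenty times the stored blank. Otherwise, switch to polypropylene.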